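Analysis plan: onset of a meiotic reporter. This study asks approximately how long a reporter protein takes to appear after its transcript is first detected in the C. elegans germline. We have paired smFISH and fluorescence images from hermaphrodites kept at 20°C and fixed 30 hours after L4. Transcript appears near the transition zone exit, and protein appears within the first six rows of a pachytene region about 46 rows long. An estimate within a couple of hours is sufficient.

We will count the rows between transcript and protein onset in each gonad, convert at one row per hour, and report the median and range as approximate delays. Region-specific rates become necessary when an interval enters the last 20 pachytene rows, where slowing nuclei take about 50% longer than this conversion implies. Both onsets here lie at least 40 rows before pachytene ends. Movement there is close to 1.2 rows per hour, which would change a six-row estimate by only an hour, so the conventional conversion will be applied without adjustment.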